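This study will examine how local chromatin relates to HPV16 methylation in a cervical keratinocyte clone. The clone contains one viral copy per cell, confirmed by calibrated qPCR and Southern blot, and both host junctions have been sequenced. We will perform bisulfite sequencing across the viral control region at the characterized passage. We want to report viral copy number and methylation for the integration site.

Assignment of copies. Attributing all viral signal to a mapped site is unsafe when a line contains many copies. In multicopy W12 subclones, virus-only tandem arrays coexist with virus-host arrays even though sequencing, interphase FISH and copy numbers suggest one structure. Such material needs fiber-FISH to identify arrangements and a single-cutter blot to apportion copies. Our clone has a confirmed single copy with both ends mapped, so there is nothing to apportion. We will assign it directly and add no structural assays.

Methylation analysis. We will align bisulfite reads to a reference containing the integrant and its host flanks, remove low-quality reads and check conversion with an unmethylated spike-in. At each CpG, methylation will be the number of reads retaining cytosine divided by all informative reads. Replicate cultures will be processed separately so that variation between them is visible.

Reporting. We will list one viral copy at the mapped coordinates and attribute all viral methylation calls to that integrant, displaying them alongside the chromatin features of the neighboring host DNA.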